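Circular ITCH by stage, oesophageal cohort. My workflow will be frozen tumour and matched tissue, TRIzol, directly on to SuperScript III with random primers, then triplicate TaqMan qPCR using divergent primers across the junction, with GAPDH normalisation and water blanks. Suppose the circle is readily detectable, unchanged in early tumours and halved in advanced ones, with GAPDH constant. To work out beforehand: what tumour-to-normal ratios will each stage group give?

Let's follow one ITCH circle out of the tissue. Between excision and freezing, its cell is short of oxygen and nucleases begin to act. Having no free ends, the circle resists exonucleases and may outlast GAPDH message. Could that distort our ratio? We would need roughly twofold differential decay specifically in advanced cases, which is unlikely with paired frozen samples and constant GAPDH. Once in TRIzol, the nucleases are denatured and our circle moves into the aqueous phase.

A little genomic DNA may come with it, and we have no DNase step. On that DNA, however, our primers face away from each other. Mispriming would also have to produce a sequence recognised by the TaqMan probe, while a rearrangement would need to bring the right sequences close together. To hide a halving, such products would have to rival a readily detectable RNA, which is implausible. Water blanks cannot test this, but a few no-RT wells would.

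Next, random primers land on our circle, which needs no poly(A) tail. SuperScript III may travel round more than once and copy the junction repeatedly. That could inflate an absolute count, but the same circle gets the same treatment in tumour and normal tissue, so the factor cancels.

We should therefore get tumour-to-normal ratios of about 1.0 for early tumours and 0.5 for advanced ones. With efficient amplification, those correspond to ΔΔCt values of about 0 and +1, with the circle appearing one cycle later in advanced tumours.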